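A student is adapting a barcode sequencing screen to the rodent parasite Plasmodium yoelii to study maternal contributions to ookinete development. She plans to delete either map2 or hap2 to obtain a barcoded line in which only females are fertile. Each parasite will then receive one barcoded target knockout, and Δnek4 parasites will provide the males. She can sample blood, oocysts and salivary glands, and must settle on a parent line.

Two barcodes inherited equally should each supply half the reads.

**What should she calculate?** She needs background/(background + target) reads for every pilot replicate at all three stages.

**Why is blood insufficient?** It precedes fertilization. In P. berghei, Δmap2 can look steady at half there, yet become low and variable in oocysts and sporozoites.

**Which parent should she choose?** She should try Δhap2 first. Support is slim and comes from another species, so she should keep it only if its mosquito shares remain near half, with scatter comparable to blood.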